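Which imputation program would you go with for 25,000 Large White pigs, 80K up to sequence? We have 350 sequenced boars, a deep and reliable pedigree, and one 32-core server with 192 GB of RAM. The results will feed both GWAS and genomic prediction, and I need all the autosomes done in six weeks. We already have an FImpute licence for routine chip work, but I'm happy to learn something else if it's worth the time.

I'd use Beagle 5. It takes only a day or two to learn and gives you dosages and per-variant quality scores, both valuable for GWAS after such a large jump in density. Six weeks should be ample on your server.

- Put both datasets on Sscrofa11.1, reconcile alleles, and use the pedigree to catch sample errors.
- Filter the sequence to good biallelic variants with at least five or so minor allele copies, then phase it and convert it to bref3.
- Phase all 25,000 pigs together, then impute one chromosome at a time with 32 threads and about 160 GB of Java heap. If memory runs short, impute in batches of 5,000.
- Use dosages for GWAS, starting with DR2 above 0.8 and MAF above 1%. Flag 1 Mb windows with unusually dense sequence variants and few chip markers, which tend to impute poorly.

Spend the first week piloting chromosome 18. Remove 50 boars from the reference, mask them to 80K, and compare correlations by MAF, trying ne values around 100 and 1,000. Include FImpute, since your pedigree may give it the edge on rare variants. I'd switch if it clearly wins or Beagle's projected runtime exceeds three weeks, accepting hard calls as the price. Should FImpute abort a chromosome, a flagged block is one possible cause, so try rerunning without the most extreme one.

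For prediction, test the 80K plus selected sequence variants, because full sequence usually adds little. Select those variants without your validation animals, or the gain will be inflated.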